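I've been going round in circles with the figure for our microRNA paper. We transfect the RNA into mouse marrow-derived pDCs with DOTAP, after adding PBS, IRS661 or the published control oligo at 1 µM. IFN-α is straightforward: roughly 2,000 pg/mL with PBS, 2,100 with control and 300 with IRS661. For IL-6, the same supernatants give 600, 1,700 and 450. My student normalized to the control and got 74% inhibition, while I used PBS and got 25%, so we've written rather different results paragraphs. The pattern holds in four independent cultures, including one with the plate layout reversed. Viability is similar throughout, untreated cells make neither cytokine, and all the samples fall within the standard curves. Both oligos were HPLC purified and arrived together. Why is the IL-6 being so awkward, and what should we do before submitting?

Your control oligo is probably stimulating the cells. Check whether it is the conventional 15-mer (5′-TCCTGCAGGTTAAGT-3′). At 1 µM in mouse pDCs, this can induce IL-6 and some IFN-α by itself and boost RNA-driven IL-6 while barely changing RNA-driven IFN-α. Yours nearly triples IL-6 over PBS, which inflates the 74%, so your 25% is the more defensible figure.

The mechanism is unknown, and untreated cells can't tell you what either oligo does alone, so check before submitting:

- Order a fully phosphorothioated 20-mer scramble of IRS661, without the inhibitory 5′ TGC, CpGs or runs of G. Scrambles aren't guaranteed inert, so ideally screen two.
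- Run PBS, IRS661, the old control and the scramble (oligos at 1 µM) against medium, DOTAP alone and RNA/DOTAP, measuring both cytokines.
- Accept the scramble only if it stays at baseline without RNA and matches PBS with it. Your two calculations should then agree.

If the old control induces IL-6 without RNA, suspect direct stimulation. An endotoxin test helps exclude contamination, but even clean 15-mer can stimulate, so reordering it is unlikely to help. If it needs RNA, suspect enhancement, perhaps through altered delivery, which washing before transfection can test. The plate also shows whether DOTAP or IRS661 contributes to the remaining 450 pg/mL, which could explain the modest inhibition.

For your figure, plot absolute concentrations for all groups, showing each culture, and analyse paired log values. You could write, “Relative to PBS, IRS661 reduced IFN-α by 85% and IL-6 by 25%; the control oligo increased IL-6 2.8-fold with little effect on IFN-α.” Your IFN-α result stands, but I'd want knockout cells before calling the IL-6 TLR7-dependent.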